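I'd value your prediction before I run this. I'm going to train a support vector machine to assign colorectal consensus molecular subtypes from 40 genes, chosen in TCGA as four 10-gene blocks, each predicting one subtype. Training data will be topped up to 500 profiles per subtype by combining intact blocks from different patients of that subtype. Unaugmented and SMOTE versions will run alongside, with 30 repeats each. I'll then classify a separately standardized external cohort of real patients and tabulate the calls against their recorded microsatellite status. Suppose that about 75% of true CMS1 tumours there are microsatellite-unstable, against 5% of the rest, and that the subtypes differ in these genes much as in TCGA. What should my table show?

Swapping intact blocks among patients of one subtype keeps each gene's distribution in that subtype, and the correlations within each block. What it loses is the patient-level correlation between blocks. The SVM mostly needs to know where each subtype sits in those 40 dimensions, and that is preserved.

Could the stitching also scramble the link to microsatellite status? A synthetic profile has no single status of its own, so that would matter if you were studying instability within the synthetic data. But your model only learns subtype, and your table comes from real, intact patients. The association will carry through as long as the subtype calls are reasonably good. To erase it, the lost correlations would have to be essential for recognizing CMS1, yet you chose a block that predicts CMS1 by itself.

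So I expect strong enrichment of unstable tumours among the CMS1 calls. As a rough estimate, if 80 to 90% of those calls are correct and the mistaken ones are typical of other subtypes, 61 to 68% will be unstable. It could be nearer 75% if the mistakes favour unstable, CMS1-like tumours. The other three calls together should be roughly 5 to 8% unstable, since they will absorb a few missed CMS1 cases.

The unaugmented and SMOTE versions should give much the same table, with modest variation across the 30 repeats and probably only small differences between methods.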